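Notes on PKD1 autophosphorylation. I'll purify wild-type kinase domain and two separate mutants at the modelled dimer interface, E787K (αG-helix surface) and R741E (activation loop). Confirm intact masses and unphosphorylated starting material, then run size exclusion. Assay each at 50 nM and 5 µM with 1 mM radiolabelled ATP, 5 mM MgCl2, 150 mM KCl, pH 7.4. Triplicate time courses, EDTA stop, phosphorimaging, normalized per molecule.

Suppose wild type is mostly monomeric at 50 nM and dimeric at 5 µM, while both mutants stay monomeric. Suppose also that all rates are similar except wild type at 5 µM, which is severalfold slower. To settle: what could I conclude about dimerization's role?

The comparison between 50 nM and 5 µM changes more than oligomeric state, since ATP consumption, ADP accumulation and total radioactive signal also rise. However, one phosphate per molecule at 5 µM consumes only 0.5% of the ATP, far too little to explain severalfold slowing. Both mutants also experience the same concentration and detection conditions without slowing, so a general assay artefact is effectively controlled.

The comparison between wild type and mutants could also involve more than dimerization. R741E lies in the activation loop being phosphorylated, and the αG region commonly contributes to substrate recognition, so either substitution might alter intrinsic activity. To mimic relief of inhibition, though, each would need to accelerate the reaction severalfold, which should be equally visible at 50 nM. There, with all three proteins essentially monomeric, the rates agree. The assumption that intrinsic activity cancels has therefore been tested, and two mutations in different structural elements give the same result. Intact masses also exclude unequal prior phosphorylation, which would otherwise change the number of sites available for labelling.

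The mutants provide further mechanistic information. Phosphorylation through encounters between monomers should become much faster per molecule over a hundredfold concentration increase. Their rates remain level, and a saturated complex cannot readily explain this because they are monomeric by size exclusion.

The supported conclusion is that dimerization through the modelled interface inhibits autophosphorylation of the PKD1 kinase domain and is not required for the reaction, which proceeds in cis in the monomer. The residual wild-type activity at 5 µM could come from remaining monomers or from weakly active dimers. This conclusion applies to the isolated domain under these conditions, with its contribution to regulation of full-length PKD1 in cells a separate question.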